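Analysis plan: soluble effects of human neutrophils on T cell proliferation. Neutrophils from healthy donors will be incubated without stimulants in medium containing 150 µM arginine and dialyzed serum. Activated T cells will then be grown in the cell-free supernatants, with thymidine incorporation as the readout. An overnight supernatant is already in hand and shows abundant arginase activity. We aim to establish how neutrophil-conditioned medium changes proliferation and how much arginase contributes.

Conditioning time will be the primary variable, because it sets the direction of the effect. Neutrophils release a small stimulatory factor within minutes, whereas arginine depletion takes about 48 to 72 hours of conditioning to dominate. An enzyme assay reports capacity under optimized conditions and cannot show that arginine will run out in time to stop division. We therefore expect the overnight supernatant to enhance proliferation.

1. We will harvest at 30 minutes and at 24, 48 and 72 hours, using 0.25, 1.25, 2.5 and 5 million neutrophils/ml.
2. Each condition will be prepared with and without 1 mM nor-NOHA, an arginase inhibitor, present from the start. Controls will be unconditioned, inhibitor-only and arginine-free media.
3. Arginine will be measured at harvest and after T cell culture, bearing in mind that dividing T cells also consume it.
4. T cells will be activated for 48 hours and pulsed with labeled thymidine for 16 hours. Counts will be divided by the same donor's activated medium control, and increases confirmed by dye dilution.
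5. The inhibited arm will estimate available stimulation, and the gap between arms will estimate the arginase effect. Harvest times will never be pooled.
6. Suppression will be checked with a second inhibitor or 500 to 1,000 µM arginine. Rescue should overshoot control because the stimulatory factor remains.

We expect harvests up to 24 hours to raise proliferation, potentially severalfold, without any inhibitor. Suppression should emerge around 48 hours and be essentially complete by 72, although the sparsest cultures may never suppress.

These timings rest on limited evidence, so our own series will locate the crossover. The factor is unidentified and might replace a nutrient lost in dialysis, so we will repeat key conditions with complete serum. Conclusions will apply only to supernatants of unstimulated neutrophils.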